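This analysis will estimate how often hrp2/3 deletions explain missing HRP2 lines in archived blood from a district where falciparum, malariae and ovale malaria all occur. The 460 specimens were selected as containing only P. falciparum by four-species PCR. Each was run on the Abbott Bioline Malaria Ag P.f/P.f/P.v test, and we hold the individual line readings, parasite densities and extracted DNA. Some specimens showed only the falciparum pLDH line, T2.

PCR has already identified falciparum as the sole species in every specimen, which settles how T2 should be read. When species is unknown, T2 alone must be coded as unresolved malaria, because P. malariae and P. ovale can produce that pattern. Laboratories differ on how often this happens, so anyone extending the plan to untyped samples should check it against local PCR results. Neither species is in this set, and the usual analysis applies.

1. We will count all valid T2-only results as falciparum with a suspected deletion.
2. We will test those specimens for hrp2 and hrp3, amplifying single-copy falciparum control genes to confirm that there is enough intact DNA.
3. We will call a deletion only when the controls amplify and the target does not. Specimens with failed controls will be listed as indeterminate.
4. We will report the proportion of evaluable T2-only specimens lacking either gene or both, with 95% confidence intervals. Densities will be shown alongside, since scarce antigen can also leave the HRP2 line blank.

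No further species testing or adjustment of the falciparum total is needed.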